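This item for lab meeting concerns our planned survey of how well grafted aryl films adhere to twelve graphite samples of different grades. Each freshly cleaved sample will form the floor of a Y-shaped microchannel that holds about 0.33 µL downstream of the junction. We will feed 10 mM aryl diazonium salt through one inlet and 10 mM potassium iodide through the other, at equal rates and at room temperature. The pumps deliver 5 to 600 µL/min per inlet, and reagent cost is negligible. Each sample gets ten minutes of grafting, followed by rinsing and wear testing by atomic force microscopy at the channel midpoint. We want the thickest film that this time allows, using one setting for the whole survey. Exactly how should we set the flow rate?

The tempting setting is the maximum, because fast flow replenishes reagents. However, the aryl radicals must first be generated by reaction with iodide, and laminar streams mix only by diffusion.

At 600 µL/min per inlet, the residence time is 0.33 µL ÷ 1,200 µL/min × 60 s/min, or about 0.017 s. At 5 µL/min, it is 0.33 ÷ 10 × 60, or about 2 s. Fluid reaches the midpoint in half those times, so fast flow could leave only a narrow, barely reacted stripe there.

Is the minimum therefore best? Overall supply is no objection, since 5 µL/min × 10 min × 10 nmol/µL delivers 500 nmol, far more than a thin film needs. Short radical lifetimes are no objection either, because radicals can form continuously where the streams overlap. However, slow flow could let nitrogen bubbles or insoluble products accumulate and mask the graphite, while a longer reaction could divert more radicals into solution products. Nothing stated excludes these risks. Film growth might also limit itself, making flow almost irrelevant.

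Both extremes thus assume that thickness changes in one direction across the pump range. That has not been measured, and an intermediate maximum is plausible. A poorly chosen setting could still give twelve convincing films whose wear partly reflects loose deposits.

The rate should be fixed by a short pilot on spare, freshly cleaved graphite of one grade. Run 5, 15, 50, 200 and 600 µL/min per inlet in duplicate, each for ten minutes. After the planned rinse, measure thickness by AFM scratch depth at the midpoint, using a force that leaves bare graphite intact. Scan across the stream boundary, since the stripe may shift or narrow. Use the rate giving the thickest reproducible film for all twelve samples.

A low to intermediate rate is the likeliest winner, but confidence in any particular value is low until the pilot is done.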